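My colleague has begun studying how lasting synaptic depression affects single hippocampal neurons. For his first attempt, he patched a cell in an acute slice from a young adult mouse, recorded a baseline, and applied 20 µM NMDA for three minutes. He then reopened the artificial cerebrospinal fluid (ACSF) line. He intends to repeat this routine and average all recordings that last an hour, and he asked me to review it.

The weak point is the return to plain ACSF, because closing the NMDA valve does not end the exposure. In a well-mixed chamber, the fraction remaining is exp(−flow × time/volume). A 2 mL bath at 3 mL/min takes two minutes to clear by 95%, and tissue lags behind. Residual NMDA probably sustains current as depolarization relieves magnesium block, and some neurons never recover. His average could therefore describe only the hardiest cells.

He should prime a third line with the antagonist APV at 100 µM and time it to reach the chamber just as NMDA delivery stops. After five minutes of APV, he can resume ACSF. All three solutions should contain 1.3 mM Mg²⁺ and 1 mm sodium ascorbate. Depression still develops, and he should measure it against time-matched cells given only the APV step.

The evidence for cell loss is qualitative, and the separate benefits of these ingredients are unknown. I would have him tally cells that fail to repolarize in each group and recheck APV arrival if failures continue.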